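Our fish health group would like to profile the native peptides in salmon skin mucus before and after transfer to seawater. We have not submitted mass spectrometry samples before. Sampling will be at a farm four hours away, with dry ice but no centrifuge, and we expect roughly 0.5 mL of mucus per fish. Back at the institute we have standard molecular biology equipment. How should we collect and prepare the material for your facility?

Freeze the mucus on dry ice as soon as it is collected, then extract it in acid at the institute. You won't need a centrifuge at the farm, and 0.5 mL should be plenty. The priority is stopping mucus proteases from changing the native peptides.

At the farm:

- Aim for 8 to 10 fish per time point, from several tanks or pens. Keep anaesthesia, handling and time since feeding consistent.
- Drain each fish for about 10 seconds, then gently scrape the same area of flank with a clean cell scraper, avoiding blood, scales and the vent.
- Divide the mucus between two prelabelled, preweighed low-binding tubes and bury them in dry ice within a minute or two. Transfer to −80 °C on return.
- Freeze a water sample and a scraper rinse as blanks on each visit.

At the institute, process both time points together in random order:

- Weigh one tube per fish and add four volumes of hot 1% acetic acid to the frozen mucus, moving it to a larger tube if needed. Heat at 95 °C for 10 minutes with the cap secured to inactivate proteases.
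- Cool on ice, vortex thoroughly and spin at 16,000 g for 20 minutes at 4 °C.
- Pass the supernatant through a prerinsed 30 kDa cellulose spin filter, wash with 200 µL of the acid, and pool the filtrates. These contain your peptides.
- Freeze and ship on dry ice, with mucus weights and sampling details. Tell us they need C18 desalting, especially the seawater samples, and no trypsin digestion.

Avoid detergents, RNAlater and swabs, which interfere with the analysis. If filters clog, dilute further, or precipitate proteins with two volumes of cold acetonitrile and send the supernatant, accepting some loss of larger peptides.

Send us two or three pilot extracts before processing the rest. If handling is a concern, ask us about submitting the frozen mucus instead.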